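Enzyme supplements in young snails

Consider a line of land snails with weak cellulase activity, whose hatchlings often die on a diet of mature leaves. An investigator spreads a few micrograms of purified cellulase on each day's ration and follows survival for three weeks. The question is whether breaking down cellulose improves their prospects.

The customary analysis credits catalysis with the whole gain over buffer, overlooking that enzymes are edible. When leaf protein is largely inaccessible, a minute surface dose may appreciably increase usable protein.

Include boiled cellulase and an unrelated protein, each matching the enzyme's mass. Anticipate intermediate survival in both, and choose sample sizes to detect about half the overall gain. The active-minus-boiled difference estimates catalysis, while unrelated protein minus buffer estimates nourishment. Check this in a preliminary run, since the effect is unconfirmed in snails and may disappear on easily digested, protein-rich food.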